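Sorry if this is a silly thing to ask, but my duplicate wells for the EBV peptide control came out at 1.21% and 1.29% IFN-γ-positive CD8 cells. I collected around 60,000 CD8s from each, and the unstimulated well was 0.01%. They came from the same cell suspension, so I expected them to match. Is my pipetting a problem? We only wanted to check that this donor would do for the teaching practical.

Your pipetting is fine, and those duplicates agree very well. You counted about 726 and 774 positive cells, and random sampling alone gives each count a standard deviation of about 27, so that gap is expected even from the same suspension.

With a response around 1.25% against a background of 0.01%, this donor will do nicely for the practical. Reserve vials from the same freeze if you can.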